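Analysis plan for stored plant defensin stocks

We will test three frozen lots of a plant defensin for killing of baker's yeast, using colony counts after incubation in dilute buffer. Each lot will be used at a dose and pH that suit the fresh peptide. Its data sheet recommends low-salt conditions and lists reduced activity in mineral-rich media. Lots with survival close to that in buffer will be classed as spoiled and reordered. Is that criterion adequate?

Most people would simply compare each lot with buffer, but that could waste usable peptide. The antifungal protein β-microseminoprotein can seem inactive against Candida albicans without added calcium, yet kill with EDTA. For this defensin, that is only a possibility, though metals plausibly inhibit it and plain buffer need not be metal-free.

We will therefore retest failing lots with equimolar EDTA, alongside EDTA alone, peptide alone and buffer. If EDTA itself kills, we will repeat with less. Lots that kill only in combination will be kept for chelator-compatible work and reported as requiring EDTA.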